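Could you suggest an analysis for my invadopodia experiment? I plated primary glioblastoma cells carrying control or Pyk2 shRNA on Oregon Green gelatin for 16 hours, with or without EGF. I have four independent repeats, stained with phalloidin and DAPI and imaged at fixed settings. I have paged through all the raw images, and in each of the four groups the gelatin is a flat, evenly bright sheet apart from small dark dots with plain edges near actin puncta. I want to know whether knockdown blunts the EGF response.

Use ordinary thresholding, and express the result as degraded area per cell.

Dark area becomes misleading when cells pull the coating off the glass, which Pyk2 knockdown can provoke even if controls leave it intact. That damage shows up as sharp gaps beside bright folds or wrinkles. You have already looked at the raw images from every group, and the sheet is flat throughout, with dots where digestion would be expected. You can therefore read the dark area as degradation and proceed as follows.

1. Code the filenames so that whoever scores the images does not know the treatment.
2. Apply the same background correction to all the gelatin images.
3. Pick one threshold that separates intact coating from clear digestion. Overlay the mask on a sample of coded images to confirm that it follows the dots, and then run it on the whole set.
4. For each coverslip, add up the dark area and divide it by the number of nuclei in those same fields. Treat cells at the image border consistently.
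5. Count the cells with actin puncta over dark spots, divide by all cells scored, and multiply by 100. Report this percentage as well as the area, because EGF could make each active cell digest much more without making more cells active.
6. Average the coverslips within each group and repeat, so that your sample size is the four independent experiments.
7. Fit a model with shRNA, EGF and their interaction, using experiment as a block. The interaction tests whether knockdown changes the EGF response. Give its estimate and confidence interval, and plot the individual repeats.

Your images give no reason to mask out regions, change the coating or run further coverslips before analyzing what you have.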